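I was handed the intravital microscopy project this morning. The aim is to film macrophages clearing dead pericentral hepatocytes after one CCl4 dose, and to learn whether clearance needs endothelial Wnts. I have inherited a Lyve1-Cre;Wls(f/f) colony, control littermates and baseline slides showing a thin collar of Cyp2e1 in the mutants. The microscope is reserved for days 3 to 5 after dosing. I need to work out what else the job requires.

First I need dead cells to film. With endothelial Wls already deleted, these mice may escape detectable injury despite that Cyp2e1 collar, and I could mistake an absent infiltrate for failed recruitment. The evidence is slim, and other zonation mutants do get injured, so I will pilot ALT/AST and histology in both genotypes, including an early bleed. For imaging, I will use Cdh5-CreERT2;Wls(f/f) and Cre-only mice, giving CCl4 first and three daily tamoxifen doses afterwards, alongside groups without CCl4. I will compare movies only after confirming similar day 2 ALT/AST rises.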